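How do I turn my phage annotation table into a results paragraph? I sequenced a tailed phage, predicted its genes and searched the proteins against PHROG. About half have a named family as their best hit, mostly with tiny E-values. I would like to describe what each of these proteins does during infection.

Copying those names would repeat any database mistakes, because E-values measure resemblance to a family and cannot validate its name. For instance, phrog_800, called "terminase small subunit" in September 2021, is probably a deoxynucleoside kinase. In Kuttervirus it duplicates a filled role, lies among nucleotide metabolism genes and matches kinase structures.

Scan your table for duplicates of normally single roles, search even confidently named proteins against pdb70, and read their neighbors. Where structure and context agree on another function, report it as putative and record the original label. Where they conflict, write "uncertain".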